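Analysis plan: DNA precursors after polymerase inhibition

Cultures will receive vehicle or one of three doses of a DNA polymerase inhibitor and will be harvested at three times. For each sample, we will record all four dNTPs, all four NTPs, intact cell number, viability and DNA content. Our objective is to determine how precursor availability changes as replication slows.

Provided ribonucleotide reductase remains active, we predict modest dNTP accumulation because supply will exceed consumption. Published findings are inconsistent, including on which dNTPs increase, so we will test each separately, beginning with the mildest effective dose.

The denominator will be chosen before any dNTP result is interpreted. Amounts per biomass can fall simply because dead cells have emptied, while ratios to NTPs can fall because NTPs have risen. Either could be misread as limited supply.

We will therefore compare summed NTPs per intact cell across groups. If these are stable, the endpoint for each dNTP will be R = (dNTP/ΣNTP, treated) ÷ (dNTP/ΣNTP, vehicle). If they move in either direction, it will be the fold change per intact cell. Absolute amounts will accompany either endpoint.

Increases in most dNTPs will count against general starvation. Several marked decreases will suggest restricted supply, whereas one small decrease will be inconclusive. Analysts must also check DNA profiles for early S phase enrichment, which can itself alter average pools.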